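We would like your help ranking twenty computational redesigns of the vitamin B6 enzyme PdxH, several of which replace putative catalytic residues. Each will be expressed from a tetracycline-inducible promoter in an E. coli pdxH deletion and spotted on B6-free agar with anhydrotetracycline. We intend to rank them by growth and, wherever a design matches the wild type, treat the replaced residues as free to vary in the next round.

Induced growth alone might flatter a badly impaired design. In biotin synthesis, BioV stripped of its catalytic serine rescues its auxotroph with inducer and fails without, while the wild type manages both.

To see whether PdxH shares this behaviour, spot all designs, wild type and empty vector with and without anhydrotetracycline, adding a pyridoxal plate for viability. As long as the wild type rescues uninduced, rank from that plate. Place designs that need inducer below those that do not, and keep the original residues at their altered catalytic positions in the next round.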